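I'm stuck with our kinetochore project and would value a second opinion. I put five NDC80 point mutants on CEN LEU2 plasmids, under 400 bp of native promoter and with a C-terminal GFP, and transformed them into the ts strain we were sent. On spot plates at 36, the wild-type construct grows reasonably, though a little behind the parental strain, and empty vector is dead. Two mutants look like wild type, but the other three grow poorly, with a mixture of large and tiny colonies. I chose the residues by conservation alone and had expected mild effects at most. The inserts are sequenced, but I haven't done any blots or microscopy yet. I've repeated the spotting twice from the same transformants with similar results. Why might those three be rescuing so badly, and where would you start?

My best bet is that those three are real partial loss-of-function alleles, exaggerated by a construct that is only just adequate. Your wild type already lags, and conserved Ndc80 residues can matter a lot at 36. The large colonies are probably cells that have gained plasmid copies or otherwise escaped.

These are the causes I'd consider, in order:

1. The construct leaves little margin. The short promoter or GFP may be tolerable alone but not alongside a mutation. Compare untagged versions with 700 to 1,000 bp of promoter and the native terminator.

2. The mutant proteins are unstable at 36. Blot for GFP at 25 and after two to three hours at 36. Low levels, with better rescue at higher dosage, would support this.

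3. The mutations impair kinetochore function. Normal protein levels with absent foci suggest an assembly defect, while foci with large-budded arrest or unequal DNA masses suggest faulty attachment. Missegregation would also produce variable colonies. Mapping the residues onto the structure will help, since buried ones favour instability.

4. The ts protein outcompetes them. If it persists at 36 and still binds partners such as Nuf2, a mutant that binds weakly can rescue poorly and lose its foci despite normal expression, yet work adequately alone. Not every ts allele does this, so check by comparing the same plasmids at 36 in a deletion shuffle strain, especially if the residues lie at an interface. Recovery there points to competition, while a defect that persists belongs to the mutant construct.

5. The transformants themselves are unrepresentative. Repeating from the same ones doesn't exclude a passenger mutation or backbone defect, so use fresh isolates and sequence the whole plasmids.

I'd start by retransforming at 25 and spotting four independent colonies per construct on medium lacking leucine at 25, 30, 34 and 36, doing the blot and microscopy on the same cultures. Poor growth at 25 relative to empty vector would suggest a dominant effect.

Also restreak a few large and tiny colonies. If the large ones give mixed sizes again, copy number variation or ongoing missegregation is likely. If they stay large, cure the plasmid and retest at 36. Continued growth means a chromosomal change, such as repair of the ts allele by recombination with your plasmid.

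For firm conclusions on all five, integrate the alleles at the native locus in a diploid and dissect, or use single-copy integrants in a shuffle strain. Either removes plasmid variation and competition from the ts protein.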